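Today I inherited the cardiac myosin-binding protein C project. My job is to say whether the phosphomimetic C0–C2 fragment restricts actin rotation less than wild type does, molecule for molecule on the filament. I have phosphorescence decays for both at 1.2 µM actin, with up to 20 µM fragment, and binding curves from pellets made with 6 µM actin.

I don't yet know how much was bound in the cuvette. Constants from concentrated actin could hold for wild type yet overstate mutant occupancy, and a twofold overstatement would halve its apparent effect per molecule. Correcting for depletion wouldn't remove that error. Support for this worry is slim, so I'll test it directly.

I'll cosediment both fragments at 1.2 µM actin, through 20 µM fragment, in five times the volume, keeping the cuvette's dye, phalloidin, buffer and temperature. Then I'll compare restriction at equal measured ratios of bound fragment to actin.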